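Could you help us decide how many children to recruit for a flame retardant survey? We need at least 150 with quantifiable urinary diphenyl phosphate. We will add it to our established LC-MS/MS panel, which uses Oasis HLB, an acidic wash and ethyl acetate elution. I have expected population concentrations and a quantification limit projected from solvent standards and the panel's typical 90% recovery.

Your recruitment target depends on that borrowed recovery. This procedure can lose most of an acid like diphenyl phosphate while other analytes look fine, making your projected limit perhaps tenfold too optimistic. The size is uncertain, so compare HLB with Bond Elut Plexa first. On each, run blanks and spike pooled urine in triplicate before and after extraction, then divide the before area by the after area. Include every analyte, because polar neutrals may suffer on Plexa. Establish the limit in urine on your chosen sorbent, then divide 150 by the fraction of children expected above it.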